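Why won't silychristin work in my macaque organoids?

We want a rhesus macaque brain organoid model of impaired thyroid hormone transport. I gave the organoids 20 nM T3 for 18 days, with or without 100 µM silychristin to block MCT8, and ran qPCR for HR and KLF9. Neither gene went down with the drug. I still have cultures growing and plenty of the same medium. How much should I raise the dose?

Keep the dose for now, because your qPCR doesn't show that the drug failed. In human brain organoids, weeks of silychristin plus T3 can lift these transcripts above T3 alone, and deiodinase inhibition does the same. The reason is unknown.

Ask whether the tissue removes less hormone. Run vehicle, T3 alone, T3 with silychristin, T3 with 30 µM iopanoic acid, and T3 without organoids. Start inhibitors 24 hours early and keep your 18-day exposure. Sample medium 48 hours after the last complete change, and calculate depletion = 1 − (T3 with organoids / T3 without organoids). A working inhibitor clearly lowers this value, provided size and apoptosis checks exclude tissue loss.

Then measure 3,3′-T2 and 3′-T1 by LC-MS/MS. If depletion falls while T2 / (T2 + T1) stays near the T3-only value, that suggests transport inhibition. A much higher share points to the deiodinase.

These patterns rest on one laboratory's human cultures, so use a pilot batch to establish directions and cutoffs in macaque tissue.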